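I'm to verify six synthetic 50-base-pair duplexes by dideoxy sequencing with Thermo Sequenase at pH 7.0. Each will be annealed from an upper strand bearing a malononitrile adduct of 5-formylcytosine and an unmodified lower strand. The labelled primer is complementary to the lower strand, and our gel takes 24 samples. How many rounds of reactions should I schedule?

The count depends on whether the nucleotide mix needs tuning first. It can when a site admits two substrates and one of them leaves a product that is hard to extend. This adduct is such a site: at pH 7.0 the enzyme puts either A or G opposite it, and pauses after A. To read across it, I would lower dATP to 37.5 µM and raise dGTP to 150 µM.

But that requires the adduct to be in the strand being copied. My primer binds the lower strand, so the polymerase reads only ordinary bases, and the competition never arises. I'll schedule one round with our standard mix, four terminator lanes per duplex, on a single gel.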